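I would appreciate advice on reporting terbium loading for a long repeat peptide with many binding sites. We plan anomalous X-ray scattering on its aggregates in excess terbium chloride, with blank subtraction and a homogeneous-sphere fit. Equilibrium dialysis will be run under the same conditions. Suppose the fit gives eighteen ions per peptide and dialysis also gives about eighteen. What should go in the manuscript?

Your dialysis value is the deciding detail, because it measures binding independently of any scattering model. Homogeneous fits do overcount roughly tenfold when a short lanthanide-binding peptide aggregates in excess terbium chloride. There, you would fit a separate salt phase and count only the peptide phase's metal. Your long peptide, however, has many sites, and a binding measurement under matching conditions would support the high loading. Keep the homogeneous fit and report about eighteen ions per peptide, with the dialysis value alongside it.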